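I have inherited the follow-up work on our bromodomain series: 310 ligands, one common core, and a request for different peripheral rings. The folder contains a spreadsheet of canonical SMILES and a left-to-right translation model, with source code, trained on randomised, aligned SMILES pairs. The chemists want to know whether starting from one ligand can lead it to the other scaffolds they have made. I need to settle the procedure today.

What matters most is where the core sits in each string. Aligned pairs often begin identically, so the model has probably learned to copy first and edit later. The spreadsheet strings will often start in a peripheral group, protecting exactly what I want changed. Leading with the core could multiply recall a few times over.

First, I will express the core as a substructure query and locate its atoms in every ligand.

Second, I will repeatedly shuffle the numbering with RDKit's RenumberAtoms and write strings with canonical=False, tracking the core indices through each shuffle.

Third, I will compare those indices with _smilesAtomOutputOrder and retain strings that open with the core. Simply choosing a core atom as root could send the traversal straight into a branch. Where branches always intervene, I will favour the earliest completion.

Fourth, I will choose one qualifying string per ligand, since dividing the budget among several is untested.

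Fifth, having the source code, I can hand the decoder the opening core tokens as though it had generated them. This needs no retraining, though I expect less from it than from reordering. I must check that the prefix locks in no substituent and blocks no site we want varied. If the chemists decide the core may change, I will leave it unforced.

Sixth, I will use multinomial sampling at temperature 1.2 and discard partial strings that cannot become valid. I will aim for 5,000 outputs per ligand or more, because a few hundred will miss scaffolds.

Recall per input is distinct known Bemis–Murcko scaffolds recovered divided by those known, omitting the input's own from both. I will average it and list pooled recovery separately.

The evidence is thin and the mechanism inferred. I will therefore pilot canonical, randomly rooted, core-first and forced-prefix inputs under both sampling and beam search at our real budget, proceeding if core retention and recall both increase.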